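A fly geneticist would naturally assume that a full 37 °C heat shock is the best way to fire a heat-inducible gene. Yet when that gene is cyclin E, used to start DNA replication together across salivary gland nuclei, 35 °C gives tighter timing. The hotter pulse probably leaves cells recovering unevenly from a block on transcription.

The general point is that a stronger start can produce a poorer finish.

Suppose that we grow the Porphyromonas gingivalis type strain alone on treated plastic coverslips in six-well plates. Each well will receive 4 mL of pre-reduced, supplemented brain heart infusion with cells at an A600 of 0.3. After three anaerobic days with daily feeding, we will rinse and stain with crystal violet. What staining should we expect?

This plan also begins forcefully, with no milder setting alongside. When useful output peaks partway along a range, the top of that range disappoints. Seeding density here corresponds to shock temperature, and attached biomass to synchrony. Expect weak or possibly absent staining, which could be misread as a strain unable to colonise plastic.

The flies supply only the pattern. That P. gingivalis biofilm declines with heavier seeding is a separate observation from one laboratory, with no known cause or threshold. A light inoculum establishes well despite feeding, so proceed as follows.

1. Wash a 48-hour culture once in PBS and resuspend it in reduced medium.
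2. Seed at an A600 of 0.01. For 4 mL, use 40 µL of a stock at 1.0.
3. Replace 3 mL daily, and rinse gently once at 72 hours.
4. Expect clear staining above a medium-only coverslip. If turbid wells yield bare plastic, test a lower density before a higher one.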